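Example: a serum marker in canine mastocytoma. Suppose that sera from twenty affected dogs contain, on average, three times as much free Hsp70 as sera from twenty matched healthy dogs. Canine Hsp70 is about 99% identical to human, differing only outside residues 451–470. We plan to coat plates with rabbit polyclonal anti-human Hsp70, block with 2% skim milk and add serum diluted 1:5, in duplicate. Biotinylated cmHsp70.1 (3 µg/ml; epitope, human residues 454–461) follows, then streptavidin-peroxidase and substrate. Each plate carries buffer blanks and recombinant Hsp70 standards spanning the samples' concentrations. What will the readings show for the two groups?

My first question is whether an antibody against human Hsp70 will see the dog protein as well as it sees the standard. The epitope, residues 454–461, lies wholly within the stretch that is identical in both species, so I have no reason to expect a loss of detection. The polyclonal capture antibody should also tolerate a 1% sequence difference. Any small difference in capture would scale both groups alike and leave their ratio intact.

Next I notice that the samples contain 20% serum, whereas the blanks, and presumably the standards, do not. Serum could suppress recovery, but a similar proportional loss in both groups cancels. To erase a threefold difference, recovery in affected dogs would have to be a third of that in healthy dogs, and nothing here suggests that.

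An additive background would not cancel in the same way. Any bovine Hsp70 contributed by the milk should appear in the blanks too, but canine antibodies bridging the rabbit and mouse reagents would appear only in serum wells. A background equal to the true healthy signal would turn threefold into twofold. I would expect such interference in occasional dogs, without it overwhelming the group difference, and could check suspect sera on wells coated with nonimmune rabbit IgG.

I therefore expect clearly higher readings in the mastocytoma group, with mean concentrations roughly three times those of the healthy dogs after interpolation from the standard curve. Raw absorbances need not differ by exactly threefold, and individual dogs may overlap. Spike recovery and serial dilution of a pool from each group would establish how accurate the absolute concentrations are, but the comparison should work as planned.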